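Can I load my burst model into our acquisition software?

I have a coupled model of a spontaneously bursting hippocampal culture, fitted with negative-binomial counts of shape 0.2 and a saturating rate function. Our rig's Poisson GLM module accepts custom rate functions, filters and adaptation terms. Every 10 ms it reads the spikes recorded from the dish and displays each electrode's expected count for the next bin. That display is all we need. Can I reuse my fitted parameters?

Yes, load them as they are.

The count distribution becomes a concern when a model samples spikes and feeds them back into itself. In that setting, negative-binomial runs of zeros seem to terminate saturated bursts, and substituting Poisson draws can make bursts drag on. Your module takes its history from the dish and displays a mean. No sampled count enters the calculation, so the same history and parameters give the same prediction under either label.

Copy the biases, coupling filters, adaptation gains and timescales, and enter your exact saturating function. Keep the 10 ms bins, electrode ordering and spike detection settings used for fitting. Check whether the display reports counts per bin or spikes per second, since these differ by a factor of 100. Leave automatic refitting off.

Then replay a held-out recording through both programs from the same initial state. Their expected counts should agree to numerical precision. Ordinary one-step-ahead validation against the observed counts is appropriate here, because that is the task the model will perform.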